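To make protein in a yeast extract, you must choose an energy supply. Compare supplies in desalted extract and creatine phosphate wins. Use crude extract and fructose bisphosphate can overtake it, probably because the small molecules supporting its metabolism are still there. A routine preparation can therefore decide a contest by meeting one reaction's needs better than another's.

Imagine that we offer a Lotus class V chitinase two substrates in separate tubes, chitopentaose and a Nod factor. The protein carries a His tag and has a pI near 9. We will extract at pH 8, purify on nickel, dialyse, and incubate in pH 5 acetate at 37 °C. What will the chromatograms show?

Again, two reactions depend on one preparation. The substrates stand where the energy supplies stood, and our purification and buffer replace the desalted extract. We may well see chitin fragments beside intact Nod factor, and wrongly announce that the enzyme cannot cut the signal.

The analogy can't tell you that direction, or imply a lost cofactor. We know it from one chitinase, in which assay pH and instability near the isoelectric point remain possible explanations.

Before trusting that intact peak, extract and elute at pH 7.5. Mix the eluate immediately with an equal volume of glycerol and neutralise it. Then assay it fresh in 25 mM potassium phosphate at pH 7.0, diluting it enough that the imidazole needs no dialysis.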